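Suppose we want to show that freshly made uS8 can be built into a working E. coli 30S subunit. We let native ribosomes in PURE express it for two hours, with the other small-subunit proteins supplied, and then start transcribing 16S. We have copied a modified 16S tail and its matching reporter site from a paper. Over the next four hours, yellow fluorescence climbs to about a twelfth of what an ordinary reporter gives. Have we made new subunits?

The ribosomes that made our uS8 are still in the tube, and a twelfth of normal is within what they might produce unaided. An orthogonal Shine–Dalgarno site can be silent in one lab, while another lab sees around ten percent leak. Nobody has established why, so test yours.

Give native ribosomes each reporter separately, and divide the special reporter's output by the ordinary one's. That is your leak. Next, give the special reporter to engineered subunits alone, and divide their output by the native output on that same message. That is your discrimination.

What if it leaks? One choice is to take the standard strong Shine–Dalgarno and the native anti-Shine–Dalgarno and complement them both. Check antiparallel pairing, hold the spacing to the start codon, and include bS1. You can get better discrimination, with leak at background, about two percent, but measure it again. Yes, these subunits read other messages. We need only the old ribosomes to ignore our reporter.

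Now repeat the experiment. Omitting the 16S template should leave background, and omitting the uS8 template tests whether the signal depends on fresh protein.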